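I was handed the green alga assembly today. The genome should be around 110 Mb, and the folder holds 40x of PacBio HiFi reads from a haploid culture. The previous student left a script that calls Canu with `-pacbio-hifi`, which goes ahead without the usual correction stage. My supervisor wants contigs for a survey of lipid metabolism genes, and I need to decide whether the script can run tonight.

HiFi reads come from repeated passes around one circularized molecule, combined into a consensus that is at least about 99% accurate. I would worry about bypassing Canu's correction if I had noisy single-pass reads treated with an outside tool such as CONSENT, because that pairing can shatter an assembly this large. Mine are HiFi, and Canu's HiFi mode was built to take them directly. I will run the script unchanged tonight, then make my normal checks of assembly size, contiguity and gene completeness.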